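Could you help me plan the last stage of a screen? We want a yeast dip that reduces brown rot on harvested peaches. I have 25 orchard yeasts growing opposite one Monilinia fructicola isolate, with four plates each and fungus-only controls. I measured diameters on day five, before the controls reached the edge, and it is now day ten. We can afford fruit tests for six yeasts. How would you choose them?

Keep all those plates, including the disappointing ones. Your diameters record slowed expansion, but a yeast may kill the colony after it has grown, so the six best inhibitors could exclude your most lethal yeasts.

Today, use one cork borer size to take Monilinia from a matching spot on every plate, away from the yeast, and place it on new agar. When the control transfers are well established, divide each transfer's outgrowth by the control outgrowth, omitting the plug, and multiply by 100. Scores near zero across replicates suggest death. Treat them as uncertain wherever yeast has grown from the plug.

Meanwhile, repeat both measurements with your isolate and a second one, which may survive yeasts that kill the first. Add a known non-antagonistic yeast, since that alone may shrink colonies by up to roughly a third.

Choose first the yeasts that nearly eliminate regrowth of either isolate and inhibit the other beyond that control. Then add other killers and your strongest reversible inhibitors. Confirm identity and safety, and let the peaches show which type works, because plates cannot settle that.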